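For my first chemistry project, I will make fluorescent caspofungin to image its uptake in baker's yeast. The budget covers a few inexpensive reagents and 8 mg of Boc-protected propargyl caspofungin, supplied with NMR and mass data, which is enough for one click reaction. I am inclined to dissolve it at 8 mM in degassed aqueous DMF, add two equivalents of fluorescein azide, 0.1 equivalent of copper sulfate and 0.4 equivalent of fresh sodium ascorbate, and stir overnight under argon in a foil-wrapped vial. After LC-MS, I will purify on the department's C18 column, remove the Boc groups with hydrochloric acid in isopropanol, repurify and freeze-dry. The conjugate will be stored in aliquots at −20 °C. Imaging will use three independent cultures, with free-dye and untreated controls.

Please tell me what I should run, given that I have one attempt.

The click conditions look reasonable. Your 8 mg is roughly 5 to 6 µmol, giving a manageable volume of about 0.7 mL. The catalyst needs a closer look, however, because the peptide outnumbers copper ten to one. Boc masks the amines, but what else could hold the metal? Many hydroxyl and amide groups remain close together on the ring. Structure alone cannot tell me whether they interfere. The little experimental data available on this substrate indicate that even the protected alkyne can give no product, and that 2,2′-bipyridine can rescue the coupling. Copper trapping is the suggested cause. Results differ between laboratories, so check your own reaction.

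With one attempt, buy the ligand and include it from the start. Dissolve the alkyne at 8 mM in DMF under argon with two equivalents of azide. As starting loadings, add 0.2 equivalent each of premixed copper(I) iodide and bipyridine, then 0.4 equivalent of sodium ascorbate. Take an LC-MS sample after two hours at room temperature, warming to 60 °C if conversion is slow. Purify and deprotect as planned only after seeing the summed mass of alkyne and azide.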